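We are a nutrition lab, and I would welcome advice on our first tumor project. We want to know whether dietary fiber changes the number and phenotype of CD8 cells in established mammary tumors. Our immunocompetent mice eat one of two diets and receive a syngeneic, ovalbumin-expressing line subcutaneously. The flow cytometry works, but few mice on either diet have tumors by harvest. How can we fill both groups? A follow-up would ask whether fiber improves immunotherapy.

Give both diet groups a depleting anti-CD8 antibody, 200 µg per mouse intraperitoneally, just once, on the day you inject 2.5–5 million cells. Early CD8 killing is the likely reason for your losses, and adding tumor cells may not overcome it. Lifting it briefly can let all the grafts grow.

The mice replenish their own CD8 cells in about three weeks, and you can expect a rich infiltrate expressing exhaustion markers such as PD-1 and CD39. Test blood in the first few days and weekly afterward with a noncompeting detection antibody. Harvest when both groups have recovered, within humane limits, and measure CD8 cells per gram, phenotype and interferon gamma after peptide stimulation.

Transfer to mammary tumors is uncertain, so begin with a small isotype comparison of take, growth and infiltration. This design cannot tell you how fiber affects initial priming.

In the follow-up, include undepleted, treated mice on each diet and assess CD103 on ovalbumin-specific cells. A short block at implantation can stop radiation plus anti-CTLA4 from curing tumors later. Beginning three weeks after depletion is untested, so let those controls decide.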